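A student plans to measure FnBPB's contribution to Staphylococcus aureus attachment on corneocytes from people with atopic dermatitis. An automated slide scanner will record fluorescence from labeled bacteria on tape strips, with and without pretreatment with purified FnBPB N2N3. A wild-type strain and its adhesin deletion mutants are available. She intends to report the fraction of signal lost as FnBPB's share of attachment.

Question 1. Would an unchanged signal mean that FnBPB contributes nothing?

No. On healthy corneocytes, FnBPB's own domain does not detectably inhibit FnBPB-mediated adherence, and accounts describe clumps. The evidence may extend no further than a ClfB-negative strain with plasmid-expressed FnBPB, but it is reason to test the blocker on dermatitis samples before trusting it.

Question 2. What should she add?

The main addition is ClfB N2N3, which shares loricrin with FnBPB and does inhibit on healthy cells. She should divide each donor's strip among no treatment and 6 µM N2N3 from FnBPB, ClfB or ClfA, the nonbinding control. Her bacteria should lack ClfB, since otherwise she might just be blocking that adhesin. A mutant also lacking FnBPB provides the baseline. She must inspect the images, because total fluorescence does not reveal clumps.

Question 3. Which blocker should she rely on?

She first confirms that ClfA leaves the signal unchanged. FnBPB's domain is then acceptable if it lowers the signal without clumping. If it fails either test, she reports it as inconclusive and adopts ClfB's domain, provided that one inhibits on her samples.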